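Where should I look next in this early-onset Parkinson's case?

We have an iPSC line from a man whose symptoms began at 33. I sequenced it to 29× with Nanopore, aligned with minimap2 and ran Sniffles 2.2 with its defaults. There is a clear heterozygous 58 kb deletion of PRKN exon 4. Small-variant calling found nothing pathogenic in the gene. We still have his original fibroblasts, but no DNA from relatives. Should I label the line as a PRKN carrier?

Most people would confirm the deletion in a browser and then search other genes. However, a correct call says little about the opposite allele. For deletions over 50 kb, Sniffles requires central depth below roughly 0.66 of flanking depth. Heterozygous loss gives about 0.5, so patchy coverage can remove a real, larger deletion. Leave the genotype undetermined while you do the following.

1. Plot binned depth across PRKN and a few megabases each way, whatever the calls say. Widen the bins until normal regions are quiet enough to reveal a 50% shift. Calculate copy number as 2 × local depth / diploid baseline. One, three and four copies suggest deletion, duplication and triplication.

2. Run Sniffles again with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare the outputs. This can rescue a filtered deletion, but demand both depth support and junction reads for anything new.

3. Evaluate large gains through depth or optical genome mapping. They can remain missing after relaxed filtering or NGMLR realignment, and overlapping calls can be vastly oversized. Accept only boundaries that match the depth steps.

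4. Phase any two variants before declaring compound heterozygosity. MLPA cannot do this, and neighbouring exon deletions in trans can mimic one continuous loss. If reads cannot link them, use optical mapping at over 100× with a molecule N50 above 230 kb. Keep the sequencing breakpoints, as optical positions can be several kilobases off.

Use the carrier label only if all remaining exons have normal dosage and neither relaxed nor small-variant calling yields a credible second hit. To screen the iPSCs for balanced rearrangements, which depth and SNP arrays cannot see, compare their optical map with that of the fibroblasts.

The evidence behind this advice is limited, with no established size cutoff, miss rate or false-positive rate. Try your own caller and version on known positives.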